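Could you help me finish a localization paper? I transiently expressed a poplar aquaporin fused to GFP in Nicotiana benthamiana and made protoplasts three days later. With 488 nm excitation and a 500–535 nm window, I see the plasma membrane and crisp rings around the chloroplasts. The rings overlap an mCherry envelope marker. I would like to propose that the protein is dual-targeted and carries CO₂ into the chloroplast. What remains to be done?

Measure the fluorescence lifetime of the rings, because your claim depends on their being GFP. At your settings, chloroplast autofluorescence can form a green outline even though chlorophyll's emission peak is far away. That outline would overlap your marker too, and higher resolution would not remove it.

1. Collect green-channel lifetimes from the rings, the chloroplast interiors and stretches of plasma membrane well away from chloroplasts. Expect roughly 2–3 ns for GFP and usually less for background, but use your own cells as the standard. If you lack the hardware, record spectral images and unmix them against GFP and unlabeled chloroplasts.
2. Prepare protoplasts without GFP and match the laser power, gain and display range. Any rings there are background. The evidence for this artifact is limited and qualitative, so you need to see how bright it is on your microscope.
3. Scan excitation and emission for the best ratio of GFP to chloroplast signal, and retake the images. Try 482 nm with detection at 525–542 nm first.
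4. Confirm that the plasma membrane is still bright. If it is and the rings have gone, or if the rings lack GFP's lifetime, treat them as autofluorescence.
5. Only if the rings prove to be GFP, return to your marker or use immunogold to separate the envelope from neighboring membranes and cytosol. Envelope proteomics adds little, since plasma and vacuolar membranes can contaminate those fractions.

Meanwhile, report the plasma membrane location and call the rings possible autofluorescence. If they fail the tests, write that no envelope GFP was detected, which leaves room for amounts too small to see.

Leave CO₂ transport out of the conclusions. It needs functional evidence even if the location holds, since expressing an aquaporin need not measurably change mesophyll conductance.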